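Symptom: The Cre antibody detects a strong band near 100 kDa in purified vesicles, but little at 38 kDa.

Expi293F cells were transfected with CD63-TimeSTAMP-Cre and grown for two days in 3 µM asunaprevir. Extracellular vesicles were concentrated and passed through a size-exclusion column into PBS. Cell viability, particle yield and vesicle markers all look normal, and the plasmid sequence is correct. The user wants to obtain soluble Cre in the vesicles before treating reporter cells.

Likely cause: The vesicles were made with the NS3 inhibitor present. The upper band is loaded, uncut fusion. Washing and incubating for days, on the bench or at 37 °C, will release almost none of it.

Remedy: Start a fresh batch and add no asunaprevir at any stage. Loading still occurs, seemingly because some fusion reaches vesicles before the protease acts. Harvest about two days after transfection, purify, and use or freeze without a maturation period. Keep the old batch as an uncleaved marker.

Verification: Run cell lysates and equal numbers of particles, including an unanchored Cre control. Report cleavage as free/(free + fusion), and favor the preparation with the strongest 38 kDa band per particle. The evidence is too thin to set a target percentage.

If the band stays faint: Replace TimeSTAMP with the Synechocystis DnaB mini-intein, using C1A to block N-terminal cleavage and S155D to improve release.

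Before treating cells: Delivery is established only for the intein design, which needs chloroquine for endosomal escape. Titrate around 50 µM, watch viability, and score recombination at 48 hours.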